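An immunologist would naturally predict no protein bands from an antibody against a lipid. With antibodies to 9-O-acetyl-GD3, however, extracts of certain leukaemia cells produce many. Proteins probably bear similar sugar tips, and these can last through the blotting procedure.

A bacteriologist might likewise expect formaldehyde to spoil antibody recognition of a capsule bearing amino groups, which it attacks. Yet polyclonal antibodies can still bind strongly, and a loose capsule can stain better, probably because fixation anchors it.

By different routes, both signals survive processing that was expected to remove them.

**Exercise**

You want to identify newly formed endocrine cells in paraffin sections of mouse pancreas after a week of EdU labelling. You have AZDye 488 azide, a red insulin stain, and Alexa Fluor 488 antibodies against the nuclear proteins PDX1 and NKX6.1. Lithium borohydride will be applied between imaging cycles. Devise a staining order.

**Solution**

Three readouts must take turns in one channel, so each earlier signal has to disappear, and chemical attack does not guarantee that. Borohydride takes the place of blotting or fixation, and clicked dye that of the enduring antibody target. If it lingers, any EdU-labelled nucleus could be given a false endocrine identity.

In such sections, EdU clicked with AZDye 488 does resist repeated treatments, for reasons not established, whereas the antibody dye bleaches. The click tolerates previous borohydride, so it belongs at the end.

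Image PDX1 with insulin, then NKX6.1 in a second cycle. After each, bleach at 1 mg/mL for 15 minutes and confirm an empty green channel using the next cycle's settings. Finally, click for 30 minutes, image EdU, and add no further green markers.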